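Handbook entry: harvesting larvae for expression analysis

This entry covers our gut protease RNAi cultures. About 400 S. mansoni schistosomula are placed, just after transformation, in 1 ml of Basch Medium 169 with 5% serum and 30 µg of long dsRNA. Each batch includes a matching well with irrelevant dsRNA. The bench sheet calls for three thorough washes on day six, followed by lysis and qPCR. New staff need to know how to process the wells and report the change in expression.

The washes fall on day six, when the exposure is already complete. Washing undermines silencing when it comes at the start, as when larvae are electroporated and immediately moved to plain medium. That leaves roughly 0–15% knockdown in the gut and 50% in the tegument, because long dsRNA works mainly by prolonged soaking, probably through ingestion. Our cultures have had their soak, which normally gives over 75% in both tissues. Wash them as written.

1. Inspect each well and record survival. Dying worms can show expression changes unrelated to the target.
2. Collect each well separately and wash three times in phosphate-buffered saline. This removes serum and free nucleic acid that could interfere with the assay.
3. Lyse promptly, extract the RNA and treat it with DNase. Handle each treated sample beside its control so that processing affects both alike.
4. Reverse-transcribe equal amounts of RNA, including a reaction without the enzyme. That reaction reveals contaminating DNA.
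5. Amplify the target with primers outside the dsRNA region. Traces of the transcription template can outlast DNase and would otherwise be counted as surviving message.
6. Measure a stable reference gene and some untargeted transcripts. The reference corrects for input, and the others test specificity.
7. Calculate ΔCt as target minus reference, then ΔΔCt as treated minus control. Average ΔΔCt over independent batches and report knockdown as 1 − 2^(−ΔΔCt), with a confidence interval. Repeat qPCR wells do not count as batches, because they share the same worms.
8. Assay protease activity in a parallel culture. Silenced worms may look entirely normal, and protein loss can lag behind transcript loss.

The expected percentages rest on few genes, and other laboratories report mixed outcomes. Confirm them with a pilot for each new target. Test delivery afresh before adapting this entry to siRNA, older larvae or adults.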